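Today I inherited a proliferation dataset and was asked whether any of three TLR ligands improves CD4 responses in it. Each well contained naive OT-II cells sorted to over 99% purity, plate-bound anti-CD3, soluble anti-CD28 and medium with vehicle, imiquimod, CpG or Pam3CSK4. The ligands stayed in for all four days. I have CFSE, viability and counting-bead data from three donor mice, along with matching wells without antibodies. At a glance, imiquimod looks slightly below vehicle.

A TLR7 ligand falling below control makes me check what else was in the well. With GM-CSF bone marrow dendritic cells present, TLR7 and TLR9 ligands induce nitric oxide and prostaglandin E2, which can hide stimulation until both NO synthase and cyclooxygenase are inhibited. Here, antibodies provide the stimulus to highly purified T cells. There is no dendritic cell population to supply that suppression, so I have no reason to request a repeat with L-NMMA and indomethacin. A standard comparison with vehicle will answer the question.

First, I will gate single, live CD4 cells in the same way across all files. The wells without antibodies will fix the position of the undivided peak and show whether any ligand affects survival by itself.

Second, I will estimate how many starting cells responded. I divide the events in each generation by two raised to that generation's number, then work out the share of those precursors that divided at least once. This stops a few rapidly dividing cells from dominating the result.

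Third, I will calculate live cells per well as cell events divided by bead events, multiplied by beads added. The dead fraction goes beside that figure, because dye dilution alone cannot show whether cells were lost.

Fourth, I will average technical replicates and divide each ligand's response by the stimulated vehicle response from the same mouse. I will plot all three donors, since they are my independent replicates and a small difference will be uncertain.

Finally, I will report the order as measured. If imiquimod is consistently low, I will say that it reduces the response of purified T cells at this concentration, and use the viability data to say whether death contributes. My conclusion will cover direct effects under antibody stimulation, without any claim about performance in a vaccine.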